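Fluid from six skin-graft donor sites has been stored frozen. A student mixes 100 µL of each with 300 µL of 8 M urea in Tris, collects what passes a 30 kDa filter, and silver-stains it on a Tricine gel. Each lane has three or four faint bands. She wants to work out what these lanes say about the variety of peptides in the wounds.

Urea was the only extraction aid. For each peptide, amount loaded = original amount × fraction recovered × fraction of filtrate loaded. A band appears only above the staining threshold, so scarcity and poor recovery look identical, and urea alone recovers poorly.

To separate them, hold the other factors fixed and vary recovery. Incubate equal aliquots of one fluid for 30 minutes in 6 M urea alone, with 0.05% RapiGest, or with 0.1% trifluoroacetic acid. Filter and load identically. Additional bands then reveal peptides the first extraction missed. Judge variety only after this check.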